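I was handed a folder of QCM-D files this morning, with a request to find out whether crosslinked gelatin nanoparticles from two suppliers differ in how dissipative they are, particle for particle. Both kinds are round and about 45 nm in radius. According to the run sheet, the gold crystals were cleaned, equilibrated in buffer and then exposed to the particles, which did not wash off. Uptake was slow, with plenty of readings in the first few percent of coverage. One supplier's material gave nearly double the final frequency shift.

With loadings this unequal, I can't just divide the endpoints. My normal choice would be to extrapolate ΔD/|Δf| to zero coverage. Is there anything here that rules it out?

The thing that would is a linker holding each particle above the crystal. In that geometry, hydrodynamic interactions survive to very sparse coverage, the ratio follows roughly |Δf|^−0.15, and the intercept depends on whichever window I pick. I would then need the prefactor of ΔD = a|Δf|^0.85.

But the run sheet goes straight from clean gold to particles. Nothing was put down to tether them, so they are sitting on the metal. I have no reason to impose that exponent, and the normal analysis stands.

I'll zero both channels just before injection and use the same overtone throughout. I'll plot the ratio against |Δf|, starting once the signals clear the noise and stopping at around 5% coverage, beyond which frequency no longer tracks the adsorbed amount linearly. Then I'll fit lines and report both suppliers' intercepts with their uncertainties.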